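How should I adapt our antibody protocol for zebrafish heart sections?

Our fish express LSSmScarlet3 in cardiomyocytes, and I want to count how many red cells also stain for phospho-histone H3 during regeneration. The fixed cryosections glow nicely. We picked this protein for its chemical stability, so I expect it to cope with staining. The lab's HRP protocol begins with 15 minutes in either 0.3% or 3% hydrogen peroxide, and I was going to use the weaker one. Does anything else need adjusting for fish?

Leave out the peroxide altogether, and replace HRP detection with a secondary carrying a far-red dye. Fifteen minutes at room temperature in either concentration can erase LSSmScarlet3 fluorescence, leaving you unable to identify the cardiomyocytes. Tolerance of acid or denaturants does not predict tolerance of peroxide.

Give the sections three 5-minute PBS washes, block for an hour in 5% normal serum with 0.3% Triton X-100, and apply your antibodies. The exact loss in fixed tissue is not established, so image a spare section before and after whichever protocol you adopt, checking especially the dimmest cells.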